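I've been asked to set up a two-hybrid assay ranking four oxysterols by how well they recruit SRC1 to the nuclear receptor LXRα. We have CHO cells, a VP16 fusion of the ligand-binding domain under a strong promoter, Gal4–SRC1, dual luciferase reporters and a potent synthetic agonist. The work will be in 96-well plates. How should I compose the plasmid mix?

I'd be making a great deal of one half of a natural dimer. Proteins often rely on their neighbours for shape or extra grip, and can look inactive without them. Bcl-xL is a warning: removing its membrane anchor leaves it folded but can erase its inhibition of a calcium channel, possibly through lost positioning.

LXRα's neighbour is RXR. If that runs short, the weaker oxysterols could be scored as blanks. The related receptor FXR can need cotransfected RXR in HeLa two-hybrid assays, despite Gal4 doing the DNA binding, probably because endogenous RXR is scarce. Without it, weaker bile acids seem not to recruit SRC1, and even a potent agonist seems not to recruit PGC-1α. For LXRα in CHO cells, this is only a suspicion.

I'll settle it with a pilot using 50 ng firefly reporter, 1 ng Renilla and 5 ng of each fusion per well. I'll compare no added RXRα with unfused RXRα plasmid at doses around 5 ng, keeping total DNA equal. Each mix gets vehicle, the synthetic agonist and a weak oxysterol. If RXR changes nothing, I'll omit it. If it reveals a response that disappears with empty VP16 vector, I'll adopt the lowest dependable dose throughout.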